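Most yeast geneticists would expect intact circular DNA, which needs no mending, to be a neutral benchmark for repair assays. But circles carrying telomere repeats can yield few or no colonies in Pif1-deficient mutants, probably because they are hard to establish or maintain. Dividing by that count exaggerates repair.

Any benchmark can mislead if it behaves differently in the groups compared.

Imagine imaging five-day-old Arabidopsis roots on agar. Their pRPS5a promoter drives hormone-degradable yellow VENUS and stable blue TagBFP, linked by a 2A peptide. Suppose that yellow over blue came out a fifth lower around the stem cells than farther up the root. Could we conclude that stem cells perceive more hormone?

This too presumes a benchmark that holds across groups, and any unnoticed shift would be credited to the process under study. Blue stands in for the circle, and root zones for yeast strains.

In flowering shoot tips, this design gives an unexplained central drop even when VENUS lacks its degradation tag, inflating apparent stem-cell signaling. Roots might do likewise, though that is only a suspicion.

For now, we could report only a dip. To interpret it, image a matched nondegradable line identically and map its ratio along the root. Calculate the stem-cell/upper-zone ratio per plant in both lines. Greater perception is supported only if the sensor's dip convincingly exceeds the control's.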